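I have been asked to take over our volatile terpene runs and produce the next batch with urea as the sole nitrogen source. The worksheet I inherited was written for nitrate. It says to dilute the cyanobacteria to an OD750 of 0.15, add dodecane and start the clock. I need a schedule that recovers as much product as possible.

I can't assume solvent tolerance carries over to the new medium. On urea, dodecane can set back a thin culture and depress its later production. So few cells probably make little terpene anyway, so I'll pencil in the overlay for 72 hours. The evidence for that interval is narrow, and I'll check it against immediate addition and no addition, in triplicate on each medium. Growth with solvent divided by growth without it will reveal any inhibition. I'll keep whichever timing recovers the most terpene per litre of culture, because yield per cell can hide lost growth.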